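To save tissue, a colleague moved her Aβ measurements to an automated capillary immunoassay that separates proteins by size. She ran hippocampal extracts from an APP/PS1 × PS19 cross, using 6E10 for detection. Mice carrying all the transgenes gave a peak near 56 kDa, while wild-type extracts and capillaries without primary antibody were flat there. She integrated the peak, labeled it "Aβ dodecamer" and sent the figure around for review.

The label is premature until she runs PS19 littermates that lack human APP. Her experimental mice differ from wild-type in human tau as well as APP, and tau-only brain can give a 6E10 band near 55 kDa on conventional blots. Changing the instrument keeps the same antibody and extract, while omitting the primary cannot reveal what the primary binds. The evidence is limited and tau cross-reaction is unconfirmed, so she needs to test it on her own platform.

She should match the tau-only extracts for age, region and preparation, and add APP/PS1-only extract and synthetic Aβ. A parallel run for total human tau will show where tau migrates in the capillary and whether the control contains at least as much as her samples. Without that, a flat trace means little.

If tau-only extract gives the peak, that signal cannot be human Aβ. She should exclude the matching experimental peak from Aβ totals, without subtracting one area from the other, and then compare tau-depleted with mock-depleted extract to investigate its identity.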